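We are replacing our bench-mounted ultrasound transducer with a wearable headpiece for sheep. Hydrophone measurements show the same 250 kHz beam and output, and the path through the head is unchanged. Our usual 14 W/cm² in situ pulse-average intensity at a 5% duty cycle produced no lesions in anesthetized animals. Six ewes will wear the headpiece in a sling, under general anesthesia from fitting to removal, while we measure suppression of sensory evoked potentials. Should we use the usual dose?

Use the usual dose. Sheep sonicated while awake can react with head shaking or abrupt movement, and they then need individual reductions, often to about a third of the anesthetized setting. Your ewes remain anesthetized for the entire exposure, so that reason for lowering the intensity does not apply.

Confirm targeting and acoustic coupling, hold anesthetic depth steady, and record evoked potentials before, during and after sonication at 14 W/cm². Randomize the order of on-target, intensity-matched off-target and no-ultrasound runs, then compare their percentage changes from baseline within each ewe.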